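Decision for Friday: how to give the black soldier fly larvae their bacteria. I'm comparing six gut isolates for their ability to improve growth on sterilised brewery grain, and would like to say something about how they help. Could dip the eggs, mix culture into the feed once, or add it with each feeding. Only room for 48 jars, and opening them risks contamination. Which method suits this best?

Mix the culture into the feed once, at setup. This gives a known dose without reopening jars. Egg dipping delivers a small, variable dose and better suits questions about transmission, while repeated dosing is only worthwhile if an isolate fails to persist.

1. Use the 48 jars for six isolates, a sterile control and a heat-killed mixture of all six, with six jars each. Run these as two complete batches if handling is tight, and treat the jar as the replicate.
2. Wash the cells in saline and add about 10 million per gram of wet grain, giving controls equal liquid. Aim for roughly 70% moisture.
3. Add equal numbers of larvae from surface-sterilised eggs, perhaps 30, with all their feed, about 1 g each. Use filter-vented lids at 27 to 28 °C.
4. Harvest on one day, before prepupae appear. Record survival, larval dry mass and residue dry mass, and plate grain and washed larvae to check persistence and contamination.

The killed mixture gives only a rough test of bacteria as food, since live cells multiply. Freeze the residue for fibre and protein analysis, then use a second run to compare your best two isolates live, killed and as grain that was fermented and resterilised. Benefit from that last treatment would point to predigestion or heat-stable nutrients.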